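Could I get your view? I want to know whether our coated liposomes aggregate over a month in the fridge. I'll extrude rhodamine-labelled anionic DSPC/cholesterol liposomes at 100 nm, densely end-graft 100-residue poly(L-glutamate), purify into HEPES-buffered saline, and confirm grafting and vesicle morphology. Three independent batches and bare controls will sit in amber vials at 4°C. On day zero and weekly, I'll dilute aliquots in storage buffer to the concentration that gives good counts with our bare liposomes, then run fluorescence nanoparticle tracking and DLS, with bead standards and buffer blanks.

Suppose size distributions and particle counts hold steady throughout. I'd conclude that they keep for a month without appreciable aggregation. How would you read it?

We can start with how many chances these vesicles get to stick. A 100 nm liposome contains roughly 100,000 lipids, so an assumed millimolar stock holds several trillion particles per millilitre. Diffusion gives each one tens of encounters per second, or tens of millions over a month. Even a tiny probability of lasting attachment should therefore change the sizes and counts.

Dilution deserves the closest look, because tracking might require roughly ten-thousandfold less material, and weak clusters could separate before we measure them. For that to mislead us, something must hold them together in the vial. At ordinary HEPES pH, polyglutamate is strongly negative, as is the membrane, so bridging is unfavourable. Saline screens charge over about a nanometre, but dense chains with a contour length near 35 nm should form a hydrated brush at least several nanometres thick. That keeps membranes far enough apart for van der Waals attraction to be weak. Purification removes free polymer that could drive depletion attraction, and the buffer has no stated multivalent cations. We have no good mechanism for hidden reversible clusters.

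Could a dilution chosen for bare liposomes put the coated ones outside the counting range? Both carry the same dye, and the coat changes diameter modestly without multiplying particle number, so the same range should serve. Cold is also unlikely to collapse such a charged coat, and DSPC/cholesterol has no sharp transition between fridge and room temperature. Large aggregates might settle or escape tracking, but appreciable loss would lower the counts, while suspended ones would stand out in DLS. Beads and blanks cover drift and contamination.

I would go ahead as planned. Steady distributions and counts across three batches would make me fairly confident that the coated liposomes keep for a month at 4°C, in this buffer and at this storage concentration, with little risk of appreciable undetected aggregation.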